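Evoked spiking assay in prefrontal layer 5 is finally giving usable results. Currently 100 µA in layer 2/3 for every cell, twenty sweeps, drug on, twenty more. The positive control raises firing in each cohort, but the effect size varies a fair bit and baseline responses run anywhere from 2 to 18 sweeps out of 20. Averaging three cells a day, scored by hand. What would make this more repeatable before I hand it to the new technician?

The biggest gain will come from setting the stimulus for each cell. A cell starting at 18 out of 20 has almost no room to increase, so the fixed 100 µA probably explains much of your spread.

1. Adjust the current until about 6 to 8 of 20 sweeps produce a spike, then lock it. Collect a fresh baseline afterwards, so regression to the mean doesn't bias the effect.
2. Require two baseline blocks within about four responses of each other. Use 40 sweeps per condition, 10 to 15 seconds apart, since 20 leaves a sampling error of roughly ten percentage points.
3. Fix electrode distance, pulse width, temperature, starting membrane potential and wash-in time, and use one cell per slice. Log sag, because layer 5 subtypes can respond differently.
4. Script the scoring with a fixed spike threshold and latency window, and validate it against your hand counts. Report the absolute change in probability, since fold change exaggerates low baselines.
5. Write down exclusions, such as access drifting over 20%, and interleave blinded vehicle and positive controls.

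If cells jump from never firing to always firing, run five or six intensities and measure the shift in the current giving 50% firing instead.

Three cells a day is reasonable. For the handover, have the technician run vehicle and positive control on slices from the same animals as you.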